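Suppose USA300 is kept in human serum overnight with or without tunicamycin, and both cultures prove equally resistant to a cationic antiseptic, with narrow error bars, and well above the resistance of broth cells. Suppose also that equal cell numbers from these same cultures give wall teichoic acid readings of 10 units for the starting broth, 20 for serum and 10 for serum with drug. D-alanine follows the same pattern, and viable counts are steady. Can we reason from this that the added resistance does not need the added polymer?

The treated cells have the same polymer reading as the starting cells, measured in the very cultures used for the resistance test. To see why that settles the matter, consider how each reading arises.

Cells enter serum carrying an amount B. Without a drug they add an amount R, giving S = B + R. With a drug they add some fraction f of that, giving I = B + fR. Subtracting B and dividing gives f = (I − B)/(S − B).

An unchanged phenotype is ambiguous when f is unknown or well above zero, since the remaining extra polymer might be enough to sustain it. That problem arises with targocil at 128 µg/ml, which leaves D-alanylated wall teichoic acid elevated in USA300 after 16 hours in serum.

Here, f = (10 − 10)/(20 − 10) = 0. There was a rise to prevent, the drug prevented it, and cell death does not account for the low reading. Whatever explains targocil's shortfall has no bearing on these values.

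The cells still carry B, so the inference concerns R alone. Accept the ordinary reading, and conclude that the added resistance does not require the added polymer.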